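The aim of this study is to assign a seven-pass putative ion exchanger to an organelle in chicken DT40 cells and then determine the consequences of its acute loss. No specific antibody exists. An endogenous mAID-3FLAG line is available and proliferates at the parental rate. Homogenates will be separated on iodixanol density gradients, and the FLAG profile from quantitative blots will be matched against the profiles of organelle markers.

Naming the organelle from this line's FLAG peak could mistake a site of trafficking delay for the exchanger's home. Gradients faithfully report misplaced protein, however often they are repeated, and a minor functional pool may maintain proliferation.

The primary assignment will therefore use a separate 3FLAG-only knock-in, matched for parent, insertion site, linker and untranslated region. Several untreated clones of each design will be fractionated in parallel. For each compartment, including endoplasmic reticulum and Golgi, we will divide background-corrected FLAG in its marker-defined fractions by FLAG across the gradient. We will also inspect long exposures for minor pools and compare the proportions of processed bands.

Differences exceeding variation among clones will be resolved provisionally in favor of 3FLAG alone. Mass spectrometry of gradients from untagged cells will test that assignment, since evidence on such tag effects is limited.

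Depletion will proceed in the degron line, subject to normal baseline behavior, efficient degradation, degron-free rescue and confirmation by independent knockdown. Controls will comprise that line without auxin and its parent with auxin.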